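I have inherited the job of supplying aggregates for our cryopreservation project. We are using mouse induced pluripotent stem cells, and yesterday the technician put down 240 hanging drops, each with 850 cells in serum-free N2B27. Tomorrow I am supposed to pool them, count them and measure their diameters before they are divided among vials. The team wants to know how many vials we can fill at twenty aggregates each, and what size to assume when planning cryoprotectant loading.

My first thought is twelve vials, but that assumes one aggregate per drop. Mouse embryonic stem cells behave that way in drops with serum and LIF, and they also form single aggregates in round-bottomed wells of N2B27. In N2B27 drops at around our cell number, they typically form several of unequal size. The evidence is slim and qualitative, and our cells are a different type, so I need to look before promising anything.

First, I will photograph about ten undisturbed drops just before harvest and average their aggregate counts to get k. Our supply should be 240 × k × the fraction recovered, which I divide by twenty for vials. Collecting and recounting those ten drops will give me a rough recovery figure.

Next comes size. The average aggregate can have started with no more than 850/k cells. Equal spheres would shrink in diameter by a factor of k^(-1/3), to 63% if there were four. Mine may be far from equal, so the loading plan needs the measured range.

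I will use those photographs to pick the magnification, number of fields and debris threshold. The little aggregates stay in the data, since dropping them would make the material look larger and more consistent than what we actually freeze. My report will give each drop's count and the whole size distribution.

After pooling, I will compare the total with my forecast. If it falls well short, I will look for transfer loss, fusion or too high a threshold. Finding about 240 would be no reassurance if the pilot predicted many more.

If the team needs matched sizes, I will pilot the next batch as a counted suspension in non-adherent, round-bottomed 96-well plates, check for one aggregate per well at 48 hours and keep them apart so they cannot fuse.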